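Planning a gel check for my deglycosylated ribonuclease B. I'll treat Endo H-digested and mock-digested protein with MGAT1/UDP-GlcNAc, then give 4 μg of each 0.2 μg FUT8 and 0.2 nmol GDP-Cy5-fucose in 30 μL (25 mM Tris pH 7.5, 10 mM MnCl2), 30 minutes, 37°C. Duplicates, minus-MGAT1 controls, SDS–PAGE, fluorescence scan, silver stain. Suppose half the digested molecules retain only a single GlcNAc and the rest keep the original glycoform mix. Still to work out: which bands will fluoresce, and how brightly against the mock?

Let's draw the acceptors first. Ribonuclease B has one glycosylation site carrying Man5 to Man9. MGAT1 adds GlcNAc to Man5, making a good FUT8 substrate. The lone GlcNAc left by Endo H gives MGAT1 no mannose to act on and lacks the branch FUT8 recognises.

Could Cy5 redirect labelling to that stub? We would need a dye on the donor to replace the missing acceptor contacts. It may slow transfer, but it would do so in both samples, and a new specificity is unlikely.

Next we ask whether saturation could hide a twofold difference. Four micrograms is about 0.27 nmol. If roughly half is Man5, we have 0.13 nmol of acceptor in the mock and 0.07 nmol in the digest, against 0.2 nmol of donor. That is enough donor for both, and roughly 2 to 4 µM acceptor is unlikely to saturate FUT8. Whether labelling is partial or complete, signal should approximately track acceptor amount, with donor depletion compressing the difference only slightly.

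So we expect one fluorescent ribonuclease band in each MGAT1-treated lane, at the glycosylated position, with the digest about half as bright as the mock, or slightly more. The faster band bearing a single GlcNAc should appear on silver stain but stay dark in the scan. The minus-MGAT1 lanes should be dark or very faint, and unused donor will run near the front.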